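Living things retain effects of their recent surroundings, even when tested under identical conditions. For example, diatoms can receive DNA from bacteria. Those previously grown on agar containing a little rich broth yield about twice as many colonies as equal numbers grown without it, possibly because organic nutrients alter their physiology. A step before the experiment thus shapes its outcome.

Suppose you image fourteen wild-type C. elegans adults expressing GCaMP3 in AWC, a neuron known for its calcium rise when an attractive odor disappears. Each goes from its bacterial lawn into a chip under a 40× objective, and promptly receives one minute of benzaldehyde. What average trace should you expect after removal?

Once again, nourishment just before the assay may leave a state that persists through it. Match the parts:

- The diatoms correspond to the worms.
- Growth with or without broth corresponds to time on or off food.
- Colony yield corresponds to the calcium rise.

The match gives neither direction nor size. Nutrients help the diatoms, but recent feeding can effectively switch this response off, by an unknown mechanism. Predict a mean ΔF/F₀ near zero, rather than a smaller copy of the familiar peak. Such a trace would not show that the worms cannot smell.

Evidence from different laboratories is mixed, so test the prediction against starved animals in the same session. To obtain the rise, hold separate groups of at least ten without food for 15, 30, 60 and 120 minutes, and keep the shortest interval whose peaks reliably exceed those from buffer-only switches.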